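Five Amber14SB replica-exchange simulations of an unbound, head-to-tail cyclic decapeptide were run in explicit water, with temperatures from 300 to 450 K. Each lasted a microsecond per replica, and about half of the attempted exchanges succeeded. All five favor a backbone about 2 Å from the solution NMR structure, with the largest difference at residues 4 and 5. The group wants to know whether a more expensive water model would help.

**Question 1. Does agreement among the five runs point to the water model?**

It does not. Ring closure can force neighboring ψ angles to flip in concert, creating a barrier that every repeat fails to cross even at 450 K. Exchange acceptance measures temperature swapping and does not establish conformational change.

**Question 2. What should the group do before replacing the water?**

They should follow φ, ψ and ω around residues 4 and 5 through continuous replicas, looking for return trips. Next they should extend the ladder until crossings repeat, leaving everything else fixed. Loss of the favored cluster at 300 K implicates trapping. Simulated tempering and Amber96 ψ parameters provide two further, separate tests. The model's equilibrium preference is at fault only if the cluster remains dominant despite reversible crossings.

**Question 3. How could they get a safer prediction?**

They could run Amber96 and Amber14SB with both samplers in implicit solvent, cluster equal numbers of 300 K frames together, and select the largest cluster's centroid. Spurious basins usually vary among protocols, whereas the native basin reappears. The pooled fractions are not equilibrium probabilities.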